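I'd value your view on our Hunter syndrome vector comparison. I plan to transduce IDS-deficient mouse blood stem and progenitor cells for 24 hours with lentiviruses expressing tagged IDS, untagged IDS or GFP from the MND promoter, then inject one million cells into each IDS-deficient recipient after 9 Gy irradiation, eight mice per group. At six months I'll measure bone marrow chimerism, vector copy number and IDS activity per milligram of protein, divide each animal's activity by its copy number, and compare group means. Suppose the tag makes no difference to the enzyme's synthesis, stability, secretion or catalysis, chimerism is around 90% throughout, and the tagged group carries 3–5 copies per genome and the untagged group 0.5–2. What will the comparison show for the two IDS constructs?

The tagged construct will probably look worse per copy, even though the tag is harmless and those mice will probably have more total IDS activity.

Dividing by copy number is fair only if activity rises in proportion to copies, so I'm asking whether that holds across your range. At around one copy per genome, an additional integration often turns a nonexpressing cell into an expressing one. At three to five, it mostly adds expression to cells already driven hard by MND. IDS is also a sulfatase, so it needs activation by formylglycine-generating enzyme, which can become limiting during overexpression. I'd expect diminishing returns.

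That would matter little if both groups had similar copy numbers, but yours don't even overlap. As a rough illustration, if four copies gave 2.5 times the activity of one, the tagged group would score about 63% of the untagged group per copy, with identical enzymes. I can't predict the actual size of the gap. Matched chimerism doesn't help, since it measures donor engraftment, and eight mice per group won't average away a systematic bias.

I'd titrate both vectors and transduce at several doses to get overlapping copy numbers, then plot each animal's activity against its copy number and compare the constructs within the shared range. They should fall on the same curve. With the groups as proposed, even regression couldn't reliably separate a tag effect from a copy-number effect.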